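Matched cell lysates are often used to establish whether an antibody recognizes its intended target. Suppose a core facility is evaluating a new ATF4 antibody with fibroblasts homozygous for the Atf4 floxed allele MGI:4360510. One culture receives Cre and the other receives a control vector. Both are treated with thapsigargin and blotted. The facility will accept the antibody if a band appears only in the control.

A positive control must be able to make the protein. This allele reportedly acts as a null without Cre because its loxP cassette disrupts the first splice donor, so a good antibody could give two blank lanes. Evidence comes from one colony's ganglia, so check the fibroblasts. Sequence the insertion junctions, then blot induced wild-type and Cre-negative homozygous cells with an established antibody. Divide the homozygote signal by the wild-type signal after background and loading correction. A ratio near zero disqualifies the floxed cells as a positive control, and wild-type cells should replace them.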